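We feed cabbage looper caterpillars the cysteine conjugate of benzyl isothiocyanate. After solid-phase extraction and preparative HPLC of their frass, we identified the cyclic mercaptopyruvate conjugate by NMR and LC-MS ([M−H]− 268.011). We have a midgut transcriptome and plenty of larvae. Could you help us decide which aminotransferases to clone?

Hold off on cloning. Your compound could have formed spontaneously during purification from a 4-amino analogue that retains the cysteine nitrogen, so it does not establish transamination. That chemistry is known only for sulforaphane in one beetle, so check your caterpillars.

Run fresh, crude frass extract beside a conjugate-free diet control, looking for an earlier reversed-phase peak at m/z 267.027. Then feed conjugate made with [¹³C₃,¹⁵N]cysteine. If that peak gains four daltons, prioritize enzymes that oxidize amino groups. Pursue aminotransferases if fresh samples and short tissue incubations lack it and turnover requires a keto acid.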